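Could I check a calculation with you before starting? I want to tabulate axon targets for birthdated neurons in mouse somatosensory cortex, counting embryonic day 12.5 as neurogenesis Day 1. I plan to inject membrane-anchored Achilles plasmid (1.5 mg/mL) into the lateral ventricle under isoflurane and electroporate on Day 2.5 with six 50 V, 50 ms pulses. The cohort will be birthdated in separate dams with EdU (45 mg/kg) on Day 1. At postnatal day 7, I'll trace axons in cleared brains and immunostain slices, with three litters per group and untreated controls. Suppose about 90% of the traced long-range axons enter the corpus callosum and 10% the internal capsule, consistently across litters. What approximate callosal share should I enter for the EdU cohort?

The timing is what catches my eye. With Day 1 at E12.5, your EdU marks neurons born around E12.5, but electroporation on Day 2.5 falls at E14. EdU is available for only an hour or two, while the plasmid enters cells lining the ventricle at the time of the pulses and passes to their descendants. Could those still be much the same neurons? A few hours' offset wouldn't worry me, but 36 hours is roughly two to three cell cycles. Neurons born at E12.5 will have left the ventricular surface by then and will be largely out of the plasmid's reach.

That gap also spans a change in fate. E12.5 neurons settle mainly in layer 6 and the subplate, with some in layer 5, and many project through the internal capsule to the thalamus or beyond. An E14 electroporation labels mostly layers 4 and 2/3, plus some of layer 5, where long-range axons are largely callosal. Agreement across litters can't help, because every litter shares the offset.

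So enter 90% for the E14-electroporated population and leave the EdU cohort as not measured. I'd expect its callosal share to be a minority, but these data can't supply a number. To get one, inject retrograde tracers into the opposite cortex, thalamus and pons of pups given EdU at E12.5, and count strongly EdU-positive neurons carrying each tracer.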